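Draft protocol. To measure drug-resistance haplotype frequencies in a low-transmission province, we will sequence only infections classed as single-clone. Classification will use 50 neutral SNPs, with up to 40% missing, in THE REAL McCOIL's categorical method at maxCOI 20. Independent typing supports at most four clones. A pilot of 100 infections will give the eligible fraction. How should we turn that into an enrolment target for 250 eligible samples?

Comments. Drug selection distorting the barcode would be a natural objection, but your SNPs are neutral.

The target, however, rests on a classifier given much more range than the population needs. Surplus range can attract estimates for poorly informed samples, and anything calculated downstream inherits the mistake.

Simulated low-transmission data show that a high maxCOI can label single-clone samples as heavily mixed despite their having no heterozygous calls. Those with many missing or minor-allele calls are most exposed, perhaps because allele frequencies are estimated alongside clone number. Most samples escape, but any affected would lower your eligible fraction, inflate enrolment and be needlessly discarded. Losing unusual genotypes might also skew the haplotype frequencies. Settle the classification first.

1. Run the pilot with maxCOI at 4 and M0 no higher.
2. List each sample's missing, heterozygous and homozygous minor-allele fractions.
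3. Vary the cap and starting value, treating homozygous samples that leave the single-clone class as artifacts.
4. Raise the cap if heterozygosity in samples at 4 supports more clones.
5. Divide 250 by the resulting eligible fraction, and enrol at least that many infected people.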